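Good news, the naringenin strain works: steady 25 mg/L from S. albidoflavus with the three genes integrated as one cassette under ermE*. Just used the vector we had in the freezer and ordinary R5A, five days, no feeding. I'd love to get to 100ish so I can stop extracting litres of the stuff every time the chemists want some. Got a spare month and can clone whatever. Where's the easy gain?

The easiest gain is probably precursor supply, and a week of feeding will tell you what to clone. Run triplicates with no addition, 1 mM p-coumaric acid, 3 mM tyrosine, and p-coumaric acid plus about 50 µM cerulenin, adding these at 24 to 48 hours. Measure naringenin and p-coumarate on days 3, 5 and 7, since you may be missing the peak.

If p-coumarate helps but tyrosine doesn't, the ammonia lyase is limiting. Simply keep feeding, which is cheap, or add a more active enzyme such as Flavobacterium johnsoniae TAL. If tyrosine helps too, feed that. If cerulenin gives an extra boost, malonyl-CoA is short. Cerulenin is too expensive for production, so overexpress acetyl-CoA carboxylase, or add matB and matC and feed about 20 mM malonate.

Meanwhile, build a second chalcone synthase copy under kasOp* or SP44, on a vector with a different integration site and marker. That's my first choice if p-coumarate accumulates unused. Include chalcone isomerase if it isn't among your three genes. Combine the best construct and feed in week four. Reaching 100 mg/L is plausible, though it may take both.

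To cut the extraction work now, try 3% Diaion HP-20 or XAD-16 resin in the harvested broth and elute with methanol. If the chemists only need ordinary unlabelled naringenin and racemic will do, it's also cheap to buy.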